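A light-activated probe is meant to identify the RNAs that a small molecule binds, by crosslinking to them so that they can be captured. If the capture tag is built in beforehand, unrelated RNAs can come down in amounts that bury the target, probably because the tag or its linker clings weakly to RNA.

Targeting antibodies can suffer similarly. A short antigenic peptide, coupled on for delivery, can itself bind mouse dendritic cells and draw the antibody onto cells without its receptor. In both cases, something added as a passenger alters the interaction under study.

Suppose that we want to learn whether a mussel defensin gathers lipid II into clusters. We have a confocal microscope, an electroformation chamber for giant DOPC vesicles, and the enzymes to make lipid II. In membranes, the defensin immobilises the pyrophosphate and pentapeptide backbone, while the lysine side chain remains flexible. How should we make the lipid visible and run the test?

Our passenger will be a dye, and it too may change its carrier's behaviour. In the two examples the addition supplies unwanted binding, which control conjugates can reveal. Here it may remove wanted binding or assembly, so placement matters most. The rigid backbone indicates that the stem is engaged, and a dye there could make a clustering defensin seem inert.

The customary site, the stem lysine, can give just this false negative even when its side chain is flexible. Interference by the dye is the likely cause, though the evidence comes from a single fungal defensin.

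Label the distal end of the tail. React 0.1 mM omega-azido lipid II with 0.3 mM NBD-alkyne, 0.1 mM copper sulfate, 0.5 mM THPTA and 1 mM ascorbate in 1:1 water/methanol, overnight in darkness. Purify on DEAE cellulose and image at 0.4 mol%. Then verify assembly on native lipid II, at 1 mol% in supported bilayers, by atomic force microscopy.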